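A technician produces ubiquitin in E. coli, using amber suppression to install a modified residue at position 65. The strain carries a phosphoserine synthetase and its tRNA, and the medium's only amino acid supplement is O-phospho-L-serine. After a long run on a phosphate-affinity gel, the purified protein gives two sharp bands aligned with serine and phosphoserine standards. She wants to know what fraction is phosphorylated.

Phos-tag retards phosphorylated molecules, so their distance from unmodified molecules grows as the run proceeds. Long runs become a concern with the CH2 phosphonate analog of phosphoserine, which can migrate far above both forms and turn diffuse before they separate. This culture received ordinary phosphoserine, so there is no analog band to protect, and stopping early would only merge the species she needs to distinguish.

She should therefore keep her long run. Within the linear detection range, intensity is proportional to amount, which gives phosphorylated fraction = phosphoserine band / (phosphoserine band + serine band).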